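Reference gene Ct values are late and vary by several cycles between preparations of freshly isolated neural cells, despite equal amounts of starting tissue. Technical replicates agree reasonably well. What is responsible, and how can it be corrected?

Low, variable RNA recovery is the likeliest cause. Equal tissue rarely gives equal numbers of viable neural cells, and agreeing technical replicates place the problem upstream of the qPCR.

1. Cell yield probably differs between preparations. Count viable cells after debris removal and lyse equal numbers, ideally 50,000 or more. Use a micro-scale column with DNase, elute in about 15 µL and reverse transcribe equal RNA amounts measured by fluorescence, since absorbance is unreliable at these concentrations.
2. RNA may be degrading. Keep cells cold after digestion, lyse promptly in guanidinium buffer and aim for a RIN of at least 7.
3. Myelin or extraction reagents may be inhibiting the reactions. Improve myelin removal, add a wash and dry the column before elution.

To distinguish these, run good and poor samples on a Bioanalyzer Pico chip for quantity and integrity, and test their cDNA neat and diluted fivefold. A shift of about 2.3 cycles is expected, and substantially less indicates PCR inhibition. An RNA spike added at lysis will reveal extraction or reverse transcription losses.

If yields remain low, pool animals or preamplify the cDNA. Normalize to two or three validated references, with Ppia, Hprt and Rpl13a as reasonable candidates.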